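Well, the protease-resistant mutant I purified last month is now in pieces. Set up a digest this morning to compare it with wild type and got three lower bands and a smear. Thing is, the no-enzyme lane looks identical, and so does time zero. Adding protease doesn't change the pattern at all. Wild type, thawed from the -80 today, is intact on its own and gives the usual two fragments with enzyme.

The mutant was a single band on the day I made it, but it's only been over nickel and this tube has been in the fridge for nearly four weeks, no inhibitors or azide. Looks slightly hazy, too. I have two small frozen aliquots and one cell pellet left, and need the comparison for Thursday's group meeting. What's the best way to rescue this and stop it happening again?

Your mutant almost certainly degraded in the fridge, so this says nothing yet about its resistance. The likeliest cause is host protease carried through the nickel column, followed by microbial growth. The haze could be microbes or precipitate. Either way, give up on that tube and use the frozen material.

Today, thaw one aliquot, spin it cold for 10 minutes at top speed and run a little beside wild type. Also incubate some without enzyme for the length of your digest. If both samples are intact, remeasure the concentration and do the comparison straight away, with matched amounts, a short time course and no-enzyme lanes at the start and end. About 1 to 2 µg per lane is enough for Coomassie. Keep the second aliquot for a repeat.

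If it starts intact but breaks down during incubation, the prep carries a protease. Try a shorter digest with more enzyme, plus inhibitors your enzyme tolerates, treating wild type identically. If it's already fragmented, go straight to the pellet. Starting an overnight culture now gives you a backup.

For the new prep, lyse cold with EDTA-free inhibitors, wash the nickel resin thoroughly with 20 to 40 mM imidazole, and run size exclusion or ion exchange the same day. Allow two days including the digest. If clean mutant still degrades while similarly handled wild type survives, the substitution may have loosened the fold, which a thermal shift comparison would help reveal.

From now on, snap-freeze single-use aliquots with 10% glycerol on purification day, store them at -80, and keep fridge stocks for only a few days. If time runs out before Thursday, digest fresh mutant and wild-type lysates and blot for the tag as a preliminary comparison.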